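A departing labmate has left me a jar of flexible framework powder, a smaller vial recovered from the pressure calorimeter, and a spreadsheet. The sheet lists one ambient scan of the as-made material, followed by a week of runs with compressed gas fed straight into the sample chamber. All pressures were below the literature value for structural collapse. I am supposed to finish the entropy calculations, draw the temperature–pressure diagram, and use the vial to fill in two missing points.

Before I merge these rows, I need to know whether the vial still holds the same material as the jar. The gas touched the powder directly and can presumably enter its pores. Hours of that can leave a transition tens of kelvin from where it began and turn much of the sample inactive. The collapse pressure gives me little comfort, because it depends on the medium.

My first job is therefore to characterize the vial from scratch. I will run ambient calorimetry over a generous range, since the peak could be faint and far away. Then I need quantitative diffraction on either side of it, to count both any dense polymorph and any framework that fails to switch. The jar gets the same measurements and a particle size check, as some crystals may have been inactive all along.

Only then can I normalize. Taking each w as a share of the whole mass, I get f = 1 − w(dense) − w(untransformed) and ΔS(active) = ΔS(total)/f. If there is inactive material I cannot quantify, that is only a lower bound. I will give both entropies and use the total-mass one to judge whether the missing peaks will be detectable.

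I only know of this behavior for ZIF-4 in nitrogen, so I should test our pairing. I will pressurize portions from the jar for successively longer times until their ambient scans stop changing. That also tells me which early spreadsheet rows to distrust.

On the diagram, the vial's ambient point goes beside the pressure data, but only pressurized points enter the fit, because some gas probably escaped on release. I will check dT/dp against the specific volume change divided by ΔS(active), and the isobaric heats against isothermal sweeps. If heat dwindles while the slope holds, I will suspect growing dead mass.

Finally, I will recheck the vial just before adding those two points. Evacuation is unlikely to undo a dense phase, so any empty-framework diagram will need fresh powder in a non-penetrating liquid.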